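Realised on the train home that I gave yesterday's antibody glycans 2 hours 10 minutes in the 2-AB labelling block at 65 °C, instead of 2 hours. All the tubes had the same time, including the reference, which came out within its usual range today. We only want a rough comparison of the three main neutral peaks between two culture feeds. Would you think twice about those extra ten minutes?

No, I'd use the results as they are. By two hours at 65 °C, 2-AB labelling is close to its plateau, and another ten minutes won't meaningfully change the proportions of the three main neutral glycans. The usual concern with prolonged heating is some loss of sialic acid, which would be negligible over that extra time for your comparison.

Both feeds had the same treatment, and your reference came out in range, which is the check that matters. Put the actual time in your notebook and carry on comparing the relative peak areas. There's no need to relabel anything.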